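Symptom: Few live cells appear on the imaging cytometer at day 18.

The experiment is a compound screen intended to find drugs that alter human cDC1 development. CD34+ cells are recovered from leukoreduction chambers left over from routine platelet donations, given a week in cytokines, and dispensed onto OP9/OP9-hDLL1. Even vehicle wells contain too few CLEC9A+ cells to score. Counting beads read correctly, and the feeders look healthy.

Progenitors from non-mobilized adults, including platelet donors, can stall in cytokines alone and grow poorly on OP9-only stroma. Drop the expansion week. Plate 1,000 fresh progenitors per round-bottom 96-well, with your differentiation cytokines, on 2,250 human bone marrow mesenchymal stromal cells (irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy), seeded a day earlier. Expect about 100-fold expansion, roughly ten times the OP9/OP9-hDLL1 live yield, and proportionally more cDC1-like cells. Results differ between laboratories, so check both feeder mixtures with your cells before screening.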